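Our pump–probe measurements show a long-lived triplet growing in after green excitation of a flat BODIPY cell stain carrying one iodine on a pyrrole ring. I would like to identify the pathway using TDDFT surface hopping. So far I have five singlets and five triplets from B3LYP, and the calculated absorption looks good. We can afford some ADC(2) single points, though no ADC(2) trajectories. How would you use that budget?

Spend it on locating the iodine excitations. Your low ππ* states hardly couple to one another, whereas states excited from iodine's in-plane lone pair couple to them by hundreds of cm⁻¹ or more. B3LYP can reproduce absorption yet underestimate these charge-transfer nπ* states by upwards of 1 eV, inflating mixing that follows (coupling/gap)².

At the ground-state minimum, request ten ADC(2) roots per spin, then more until nπ* and C–I σ* excitations show up. Look for almost degenerate singlet–triplet pairs to help spot nπ*. Compare M06-2X, BHLYP and B3LYP by orbital character, with a common triple-zeta basis and pseudopotential and your intended Tamm–Dancoff setting.

Eliminate any functional that puts those states much too low, then judge overall energies and ordering. An S1 several tenths of an eV too high is an acceptable price. Set the trajectory state count high enough to reach every strong partner.

Use the remaining budget on geometries approaching the S1 minimum and bent out of plane. Validation of the resulting kinetics is sparse, so check against your measured rise.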